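# Removing surface phage before measuring uptake

When you measure uptake of a receptor-binding phage into mammalian cells, standard stripping can leave surface phage that gets counted as internalized. With the polysialic acid-binding phage PK1A2 on kSK-N-SH neuroblastoma cells, acid washing (0.2 M glycine-HCl, pH 2.2, once or twice for five minutes on ice) leaves phage attached and alters cell morphology. Trypsin, subtilisin and proteinase K inactivate free PK1A2 incompletely (about a thousandfold at best) or not at all.

## Why use competition

The phage stays on the surface because it binds polysialic acid, and excess soluble polysialic acid competes for that binding. The protocol below removes all visible surface phage without apparent changes in morphology. It is also warmer than the acid wash, uses culture medium, and has more rounds and washes. These differences may contribute, so copy the whole protocol before varying its parts.

## What to do

1. Wash the cells twice with culture medium.
2. Incubate three times, for five minutes each, in medium containing 1 mg/mL polysialic acid at 37 °C in 5% CO₂.
3. Wash five times with PBS.
4. For plaque assays, trypsinize briefly, pellet (400 × g, four minutes) and wash twice with PBS.
5. Lyse in a buffer that preserves infectivity, and always titer alongside matched, unlysed cells.
6. Subtract the plaque-forming units (PFU): internalized PFU = lysed PFU − unlysed PFU.

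## How to check

Expect phage-containing vesicles to remain visible. Confirm that the unlysed titer is a small fraction of the lysed titer.

To validate stripping, load cells with fluorescent phage at 4 °C, which allows binding but inhibits uptake. Compare unstripped wells with wells stripped with and without competitor. The full protocol should reduce surface signal to background. Uptake begins within 15 minutes at 37 °C, so some phage may enter during stripping. If the competitor-free version clears the surface without new vesicles appearing, warmth and washing suffice.

## How far it reaches

Don't assume that either acid's failure or this protocol's success carries over to other phages, receptors or cell lines. Check removal first, and if phage remains, try the matching soluble receptor. Survival in protease solution doesn't show whether proteases detach phage from cells.

## When the usual approach is right

Acid or protease is fine where controls show that it reduces surface phage to background and leaves cells and internal phage intact. Plain washing is right for measuring total cell-associated phage.

To count infectious internalized PK1A2, use the full competition protocol, verify removal, and subtract the unlysed titer.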